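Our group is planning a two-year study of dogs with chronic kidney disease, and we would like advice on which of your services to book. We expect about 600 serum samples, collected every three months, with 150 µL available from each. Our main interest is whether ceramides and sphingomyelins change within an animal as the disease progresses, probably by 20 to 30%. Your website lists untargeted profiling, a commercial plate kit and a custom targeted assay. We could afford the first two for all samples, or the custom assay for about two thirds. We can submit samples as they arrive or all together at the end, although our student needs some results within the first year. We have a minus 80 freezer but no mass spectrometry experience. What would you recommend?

I'd book the custom targeted assay and measure every dog at fewer visits. Changes of 20 to 30% are best detected with suitable labelled standards and between-batch CVs below about 10 to 15%, so ask for that to be demonstrated in dog serum first.

1. Collect and bank every visit, but analyse the six-monthly samples. That should leave some of your roughly 400 places for final visits and repeats. Have a statistician check the design, since power depends heavily on how many dogs progress.

2. Give the student an early batch of about 60 to 80 samples, pairing baseline and six-month visits. This also shows how much the lipids vary within an animal.

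3. Submit the rest at the end, with each dog's samples on one plate in random order. Repeat about 20 early samples to link the two rounds. Sphingolipid readings can drift over a run of several days, even with labelled standards, so ask for a calibration curve on every plate, with each sample read against the nearest in time and the quality controls checked for trends.

4. Standardise collection. Use fasted morning samples, one tube type and a 30-minute clotting time, then spin and freeze at minus 80 within two hours. Record diet, medication and haemolysis, especially any switch to a renal diet, which could itself shift the lipids.

5. Split each sample into three 50 µL aliquots, as an extraction typically needs 10 to 25 µL. Also freeze about 100 aliquots of pooled dog serum now, for quality control in every batch.

The plate kit is the better choice if you need every three-monthly visit, or if assay development would miss the student's deadline. Check its coverage and pilot it first, because many kits measure lipids without chromatography and cannot separate overlapping species. Untargeted profiling is better if discovering other pathways becomes the priority, but its relative measurements are harder to compare across years.

Before booking, send us your number of dogs, priority lipids and the student's deadline, and ask for the quote to cover development, quality controls and data processing.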